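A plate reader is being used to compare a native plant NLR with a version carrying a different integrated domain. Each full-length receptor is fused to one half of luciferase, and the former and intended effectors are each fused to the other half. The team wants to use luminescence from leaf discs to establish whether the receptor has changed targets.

Light appears when the luciferase halves meet. Contact with either the integrated domain or the remaining receptor can bring them together. Swapping changes only the first route, so the former effector may still give light without binding the new domain or triggering defense.

Isolating the second route requires a domain-deleted receptor. Put one on the first plate and confirm its expression. Signal above background there shows association that needs no integrated domain. This is documented for few receptors, so check yours. Because proximity does not imply signaling, establish the target change through helper-dependent cell death.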